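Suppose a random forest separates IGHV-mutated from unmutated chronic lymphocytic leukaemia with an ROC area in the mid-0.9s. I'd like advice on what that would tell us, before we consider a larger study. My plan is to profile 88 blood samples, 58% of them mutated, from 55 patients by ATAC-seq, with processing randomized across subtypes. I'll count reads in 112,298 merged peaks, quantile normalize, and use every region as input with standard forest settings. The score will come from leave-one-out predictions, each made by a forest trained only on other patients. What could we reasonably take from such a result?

Let's imagine the larger study flops despite our excellent score, and work backwards. Could 112,298 features have let the forest fit chance patterns? It can certainly memorize its training samples, but those patterns won't predict a patient it has never seen. With 55 patients, noise might give an area of roughly 0.6 or 0.7, but hardly 0.95. We also aren't selecting features or tuning against the labels.

Could information have leaked? Repeat samples would be the dangerous route, since the forest could recognize individuals, but we exclude the whole patient from training. Peak merging and quantile normalization do see every sample, though neither sees subtype, so any inflation should be slight.

What our controls can't see is a clinical difference travelling with subtype, such as prior treatment. That deserves a look in the records, but it would have to track IGHV status almost perfectly to explain this score. The subtypes' known epigenetic differences are a much likelier source.

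So we could reasonably conclude that chromatin accessibility strongly predicts IGHV status in new patients from a similar population, and that a larger study is justified. Our uncertainty reflects 55 patients, so is roughly several hundredths of ROC area. Causal regions, added prognostic value and performance at other centres would remain to be established.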